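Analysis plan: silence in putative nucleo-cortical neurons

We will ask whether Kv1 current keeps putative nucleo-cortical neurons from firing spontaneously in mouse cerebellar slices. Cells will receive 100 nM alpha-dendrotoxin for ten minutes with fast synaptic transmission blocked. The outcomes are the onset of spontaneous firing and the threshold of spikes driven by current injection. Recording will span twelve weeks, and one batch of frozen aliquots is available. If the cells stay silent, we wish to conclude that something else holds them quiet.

Every recording will carry the number of days since its toxin was dissolved, and we will replace stock at about four weeks as a working rule. Frozen dendrotoxin appears to weaken in this preparation despite recommended handling, so continued silence could reflect poor block.

Why would responses decline? The toxin may lose activity in storage, although differences among cells, slices or lots could imitate ageing. Our decision does not depend on the explanation, because a null requires evidence of working toxin in either case.

That evidence will be the threshold shift in putative principal neurons, which averages only about 4 mV. We will average at least 50 spikes per cell before and during toxin, matching interspike voltage with steady current. Older or undated stock will be compared with fresh toxin, preferably from the same lot, in several cells each, using interleaved slices and identical concentration, exposure and perfusion.

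If stored toxin gives consistently smaller shifts, or has run out, we will first try repeating the key recordings with fresh toxin. We will accept a null when the control response is full-sized and our estimates exclude a meaningful effect.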